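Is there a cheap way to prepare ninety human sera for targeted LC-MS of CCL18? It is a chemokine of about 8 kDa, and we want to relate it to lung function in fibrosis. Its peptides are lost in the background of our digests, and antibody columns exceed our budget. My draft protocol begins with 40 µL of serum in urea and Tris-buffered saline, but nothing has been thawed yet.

Acetonitrile precipitation is cheap, but your diluent would work against it. Extra salt drives small proteins into the pellet before enough solvent is present to clear albumin. Backing off to 50% merely leaves more albumin with your target. Drop the urea too, since it may stop albumin settling and acetonitrile does the partial denaturing for you.

Use 40 µL of serum, 40 µL of plain water and 120 µL of acetonitrile, which makes 60%. After mixing, bath-sonicate at 20 °C and then centrifuge at 12,000 × g, allowing ten minutes for each. Keep the supernatant and dry it in a vacuum concentrator.

My warning about Tris-buffered saline is inferred from phosphate buffers, and CCL18 needs its own validation. On spare serum, step from 45% to 70% by fives. Look for albumin by staining and spiked CCL18 by immunoblot, in the pellets as well as the liquids. Take the least solvent that separates them, trying extra water if they never separate. Comparing intact CCL18 added before and after precipitation shows how much you lose.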